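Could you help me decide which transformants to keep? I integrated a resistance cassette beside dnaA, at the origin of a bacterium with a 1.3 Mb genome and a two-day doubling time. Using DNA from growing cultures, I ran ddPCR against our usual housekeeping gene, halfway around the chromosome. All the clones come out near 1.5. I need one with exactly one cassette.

Most people would restreak, suspecting duplications, since such slow growth seems to exclude replication bias. But replication can be slow too, leaving one origin-proximal copy reading around 1.5 against the terminus.

Instead, duplex the cassette with a single-copy gene within 10 kb, outside the homology arms and absent from the vector. Report cassette concentration divided by neighbor concentration. The bias is poorly documented across species, so also measure neighbor/housekeeping in your clones and stage-matched wild type. Cassette/neighbor near 1, with similar elevation in both strains, supports one copy.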